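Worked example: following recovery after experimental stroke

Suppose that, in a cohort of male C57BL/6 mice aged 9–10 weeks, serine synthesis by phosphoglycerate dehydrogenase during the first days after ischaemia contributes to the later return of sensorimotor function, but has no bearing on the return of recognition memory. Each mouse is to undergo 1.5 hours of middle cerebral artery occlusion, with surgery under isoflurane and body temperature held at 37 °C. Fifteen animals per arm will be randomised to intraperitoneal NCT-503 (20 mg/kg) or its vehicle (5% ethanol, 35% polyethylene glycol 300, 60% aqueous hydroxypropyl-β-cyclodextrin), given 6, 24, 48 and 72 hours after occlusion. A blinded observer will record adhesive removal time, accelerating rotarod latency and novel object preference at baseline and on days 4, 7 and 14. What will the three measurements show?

The last injection comes only a day before the first post-stroke test, and there is no sham arm, so could side effects pass for poor recovery? Both arms receive the solvent, which therefore cannot explain a gap between them. NCT-503 has a half-life of roughly a few hours in mice, so little should remain on day 4. By days 7 and 14, the mice have been off it for four and eleven days, and sedation or malaise is an implausible explanation for a persisting deficit.

The arms should be alike at baseline, and both will be impaired on day 4. Vehicle-treated mice will then remove the adhesive progressively faster and stay longer on the rotarod. With early serine synthesis inhibited, the NCT-503 mice should recover less, showing longer removal times and shorter rotarod latencies, most clearly on days 7 and 14. Novel object preference, being a proportion of exploration time, is fairly insensitive to modest motor slowing. Any fall after the stroke, and its subsequent recovery, should be similar in the two arms.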